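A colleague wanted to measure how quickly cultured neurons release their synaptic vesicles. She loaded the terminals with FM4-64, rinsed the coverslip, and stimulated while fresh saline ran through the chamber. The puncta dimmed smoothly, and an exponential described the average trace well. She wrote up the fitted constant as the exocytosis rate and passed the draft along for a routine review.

Her rate is probably too low, however good the fit. Running saline carries away dissolved dye, but FM4-64 is slow to leave the membrane, so a vesicle can fuse and be retrieved while still labeled. The observed rate is roughly the true rate multiplied by the fraction of dye lost per fusion.

The essential repair is to have a β-cyclodextrin scavenger present while vesicles are fusing. She should wash with about 1 mM Advasep-7 or Captisol, then keep it flowing, with glutamate receptor blockers, through the baseline and every train. A wash alone cannot capture dye that stimulation exposes later.

Each run needs a few minutes of baseline and should be discarded if it fades by more than about 1.5% per minute. Applying that limit to individual boutons would selectively remove dim ones. She should end with 100 seconds at 20 Hz, subtract what remains, and normalize to baseline. Dividing each window's rate of loss by its starting fluorescence then gives k. Suitable windows are about 20 seconds at 20 Hz and 90 seconds at 1 Hz, and a single exponential is justified only if k holds steady.

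Because laboratories have had mixed results, she must verify clearance herself by comparing FM4-64 alone, FM4-64 with scavenger, and the faster-dissociating FM2-10 with scavenger. If FM2-10 still destains fastest, clearance needs more work. A brief train, measured between the rests on either side, should also give about the same fractional loss per second of stimulation as the opening of a long train.

For hippocampal cultures at room temperature, she can expect a time constant near 30 seconds at 20 Hz. Her draft should describe this mainly as reserve vesicle recruitment, since the readily releasable pool is spent within seconds. The old and new rates should not be pooled.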